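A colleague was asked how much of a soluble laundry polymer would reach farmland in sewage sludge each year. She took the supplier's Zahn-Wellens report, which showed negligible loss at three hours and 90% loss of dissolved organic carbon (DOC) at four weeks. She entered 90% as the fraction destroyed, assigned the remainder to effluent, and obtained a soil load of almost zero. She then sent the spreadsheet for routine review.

The soil estimate is unsupported, because carbon counted as destroyed may be on the very sludge that gets spread. An early sample cannot detect sorption of fragments that form days later.

Relabel the input as DOC removal, and carry a worst case in which all removed material stays with the solids. Then commission 28 days of sealed-bottle respirometry with CO₂ traps, measuring initial and final DOC in those same bottles. Specify 100–500 mg/L washed sludge, 2.5–4 mg solids per mg test carbon, ample headspace oxygen, replicates, blanks, and reference and toxicity controls.

Percentage biodegradation is 100 × (test oxygen uptake − blank uptake)/theoretical oxygen demand of the dose. Biomass formation normally leaves this ten to twenty points below DOC removal. If it is much further behind and under 60%, keep the sludge route in the model and analyse the solids, since the gap alone does not prove sorption. No general correction factor exists. Even a pass at four weeks does not give the fraction destroyed during passage through a real plant.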